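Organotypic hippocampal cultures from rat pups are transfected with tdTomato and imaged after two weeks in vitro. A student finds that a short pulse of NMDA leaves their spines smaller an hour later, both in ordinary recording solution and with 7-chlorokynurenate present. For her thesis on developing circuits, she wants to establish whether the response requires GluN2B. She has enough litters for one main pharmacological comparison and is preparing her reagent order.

**1. What does shrinkage in 7-chlorokynurenate imply for her order?**

This glycine-site antagonist prevents channel opening while allowing NMDA to bind, so the signal probably needs no ion flow. She should order conantokin-G, a competitor at the GluN2B glutamate site. The familiar choice, Ro 25-6981, binds the amino-terminal domain and can cut current by half without protecting spines, making GluN2B look unnecessary. Ifenprodil carries the same risk.

**2. How should she make the comparison?**

Cultures receive vehicle or 2 µM conantokin-G from 40 minutes before recording until the last image. She tracks about 15 spines over several segments at 4-minute intervals, through a 30-minute baseline, 3 minutes of 20 µM NMDA (or her established dose), and a further hour.

She calculates F/F₀ by dividing background-subtracted, brightness-corrected integrated spine fluorescence by its baseline average, rejecting experiments with more than 7% fitted baseline drift. She then compares groups at 50–60 minutes. Each pup counts once, and eight or nine per group is a starting point to revise using pilot variance.

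**3. What must she check before drawing a conclusion?**

These settings come from acute CA1 slices of mice about 25–35 days old, so she must pilot them in rat cultures. D-APV should abolish shrinkage, whereas MK-801 should leave it. If MK-801 unexpectedly protects, current probably matters and allosteric inhibitors become informative.

Should spines still shrink in peptide, she should look for about two-thirds inhibition of field potentials in 0.3 mM magnesium, 1 µM glycine, 20 µM NBQX and 100 µM picrotoxin. That confirms potency against current only.

Protection supports GluN2B involvement, but the peptide also inhibits GluN2A/GluN2B assemblies and its selectivity is not fully known. Deleting GluN2B would be more convincing. Measuring synaptic depression cannot settle the matter, because GluN2A blockade can reduce depression while spines still shrink.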